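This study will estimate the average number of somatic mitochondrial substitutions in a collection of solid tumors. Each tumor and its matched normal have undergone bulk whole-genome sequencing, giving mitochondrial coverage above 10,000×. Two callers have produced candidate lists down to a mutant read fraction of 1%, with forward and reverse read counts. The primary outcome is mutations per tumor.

The primary count will use a 5% heteroplasmy cutoff. Depth reduces sampling noise but leaves systematic errors, which can satisfy both callers, occur on both strands and fall below the cutoff in the normal. Counting from 1% could therefore inflate the outcome severalfold.

Reference calls will require both callers, more than 5% in the tumor, less than 1% in the normal and at least two reads per strand. Positions 513–525 and 3105–3109 will be excluded.

We will plot these calls by strand and trinucleotide context, expecting mainly heavy-strand C>T and light-strand T>C. The control region, where the bias reverses, will be plotted separately. We will repeat the plots at 1–2%, 2–3% and 3–5%, looking for weaker strand bias and more transversions, particularly T>G.

The cutoff will be lowered only if every added bin resembles the reference. This check matters because the evidence for 5% is limited and workflows differ. Abnormal bins will be reported as unresolved and will not be used for extrapolation. We accept that some real mutations will go uncounted.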